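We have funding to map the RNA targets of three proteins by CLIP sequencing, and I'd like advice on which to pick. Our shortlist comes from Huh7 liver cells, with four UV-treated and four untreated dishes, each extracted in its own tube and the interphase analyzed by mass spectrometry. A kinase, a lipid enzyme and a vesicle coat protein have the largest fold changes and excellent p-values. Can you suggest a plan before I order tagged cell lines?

Your intensities come from RNA-linked protein plus free protein carried along, and that carryover grows after UV. The untreated tubes miss the increase, so your three favorites might have no RNA targets to map.

Postpone the order. Repeat the screen with heavy and light SILAC cells, irradiating one set and pooling one-to-one before extraction so that background matches. Rerank by abundance and by bound-to-free ratio, (UV − untreated)/(2 × untreated). Next, immunoblot equal samples of purified complexes with and without RNase. Spend your CLIP budget on proteins whose usual band strengthens upon digestion, and regard the others as unresolved.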